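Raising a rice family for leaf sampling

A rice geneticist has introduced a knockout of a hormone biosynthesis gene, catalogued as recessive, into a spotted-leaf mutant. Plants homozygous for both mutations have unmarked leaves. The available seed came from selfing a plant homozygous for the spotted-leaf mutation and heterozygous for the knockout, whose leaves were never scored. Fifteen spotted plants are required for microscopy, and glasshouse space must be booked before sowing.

Book space on the assumption that only a quarter of the family will be spotted. The catalogue description suggests three quarters, but dominance depends on the trait and genetic background. In Arabidopsis, one copy of the normally recessive sid2 mutation prevents atips1 lesions. Whether this rice knockout behaves similarly must be tested.

First grow genotyped heterozygotes beside the spotted-leaf single mutant, matching light, day length and age at induction. If the controls spot and the heterozygotes do not, suspect dominant suppression. Test family counts against both 3:1 and 1:3, and genotype both classes.

The spotted fraction is p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two knockout alleles. Heterozygotes carry the most weight, shifting p between 0.25 and 0.75.

For about 97.5% confidence, require Np − 2√(Np(1−p)) ≥ 15. At p = 0.25, about 95 plants suffice, with extra seed to cover germination losses. Never label a clean plant a double mutant without genotyping it, since two thirds may be heterozygous.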